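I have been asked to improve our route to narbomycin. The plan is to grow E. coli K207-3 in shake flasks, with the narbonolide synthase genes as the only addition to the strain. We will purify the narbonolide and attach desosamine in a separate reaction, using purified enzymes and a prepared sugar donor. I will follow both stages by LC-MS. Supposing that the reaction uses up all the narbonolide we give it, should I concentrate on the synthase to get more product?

My first question is whether complete conversion could be concealing anything. It can when E. coli carries the desosamine pathway along with the synthase. In those cells, molar polyketide output can fall about thirtyfold with no aglycone left to see, and removing host pathways that share the TDP-sugar precursor raises titre more than tenfold. With such a strain, I would compare output against an aglycone-only culture before choosing a target.

Our cells have no desosamine operon, though. They already are the aglycone-only strain, and the sugar goes on in a tube after harvest. Nothing in that tube can change how much polyketide the culture made. There is no loss from adding the operon to recover, so I have no reason to build the host deletions or add a comparison with a sugar plasmid.

That leaves ordinary accounting. Moles of narbomycin equal moles of narbonolide made, multiplied by the fraction recovered and the fraction converted. If conversion is complete and recovery is good, more product requires more narbonolide.

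My order of work will be as follows.

1. I will confirm against an authentic standard that the culture makes the correct ring, since a cyclization fault would need repair before anything else.
2. I will measure baseline narbonolide titre and cell density in replicate flasks.
3. I will take a known amount of narbonolide in blank broth through the extraction, so that I do not blame the synthase for handling losses.
4. I will vary synthase expression and induction conditions, running the present strain alongside and ranking the cultures by narbonolide per litre.
5. I will put material from the best culture through the enzyme reaction, scaling donor and enzymes to match, and quantify both compounds with their own standards.

The straightforward reading holds for this route. I am putting the effort into the synthase.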